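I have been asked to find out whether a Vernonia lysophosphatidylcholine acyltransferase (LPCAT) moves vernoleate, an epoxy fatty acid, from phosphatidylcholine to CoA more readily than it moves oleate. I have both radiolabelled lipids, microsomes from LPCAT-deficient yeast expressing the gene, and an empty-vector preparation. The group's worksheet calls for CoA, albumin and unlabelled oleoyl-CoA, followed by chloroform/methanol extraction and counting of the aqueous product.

That worksheet assumes my product survives, which would be wrong for ricinoleate. Yeast microsomes cleave ricinoleoyl-CoA roughly five times faster than oleoyl-CoA, and albumin shields only the latter well. Even with an unlabelled trap, almost all released ricinoleate becomes free acid. I don't know whether vernoleate behaves similarly, so I will first incubate each acyl-CoA with empty-vector microsomes at our albumin concentration and follow its breakdown.

In the assay itself, I need both phases. I will count free acids after thin-layer chromatography of the chloroform. The aqueous layer and protein precipitate get three chloroform washes, followed by saponification, acidification, extraction, separation and counting. I should also check with a standard that the epoxide survives this handling.

For each fatty acid, I will add acyl-CoA dpm to free acid dpm, subtract the empty-vector total and divide by specific radioactivity.

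Could a phospholipase fool me? I will scavenge CoA with dithionitrobenzoic acid, in excess over free thiols. If both products nearly vanish, I can credit the free acid to CoA-dependent transfer.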